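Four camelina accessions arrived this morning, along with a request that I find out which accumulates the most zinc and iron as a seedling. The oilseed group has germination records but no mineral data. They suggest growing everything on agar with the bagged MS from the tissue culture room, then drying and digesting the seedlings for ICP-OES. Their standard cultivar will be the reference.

One bag for everyone sounds fair, but I could end up ranking responses to an extra ingredient. Bought MS may contain citrate, which is no part of the original formulation. In Arabidopsis it can reduce iron content and bring out zinc differences between genotypes. A common medium won't cancel that, and running it through the ICP won't identify citrate. The evidence is sparse and may not extend to camelina, so I'll check directly.

First, and most importantly, I'll prepare the medium from single salts. All these amounts are final mg per litre. The major salts are KNO₃ 1900, NH₄NO₃ 1650, CaCl₂·2H₂O 440, MgSO₄·7H₂O 370 and KH₂PO₄ 170, with the calcium dissolved on its own. My 1000× stocks will provide MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, H₃BO₃ 6.2, KI 0.83, Na₂MoO₄·2H₂O 0.25, and 0.025 each of CuSO₄·5H₂O and CoCl₂·6H₂O. A foil-wrapped 100× stock will provide FeSO₄·7H₂O 27.8 with Na₂EDTA·2H₂O 37.3.

Next, after confirming that no supplement brings in citrate, I'll split each batch three ways. Adding 0, 0.5 and 1 mL per litre of 100 mM citrate gives 0, 50 and 100 µM. Each portion goes to pH 5.7 with KOH before I add agar and autoclave. I'll pour the bagged medium too, and request its full ingredient list.

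Every accession and the reference will grow on every medium, with at least three replicate pools. Arabidopsis calls for about 200 seedlings per pool, but camelina is larger, so I'll confirm the mass needed. I'll take age-matched samples at day 10 and again later, as differences can develop with time.

Finally, I'll calculate accession-to-reference ratios for both metals and test for an accession-by-citrate interaction. If the bagged medium disagrees with mine, I'll see whether matching its citrate closes the gap. My report will give medium sources and citrate levels, flag conditional rankings, and make no promises about soil.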